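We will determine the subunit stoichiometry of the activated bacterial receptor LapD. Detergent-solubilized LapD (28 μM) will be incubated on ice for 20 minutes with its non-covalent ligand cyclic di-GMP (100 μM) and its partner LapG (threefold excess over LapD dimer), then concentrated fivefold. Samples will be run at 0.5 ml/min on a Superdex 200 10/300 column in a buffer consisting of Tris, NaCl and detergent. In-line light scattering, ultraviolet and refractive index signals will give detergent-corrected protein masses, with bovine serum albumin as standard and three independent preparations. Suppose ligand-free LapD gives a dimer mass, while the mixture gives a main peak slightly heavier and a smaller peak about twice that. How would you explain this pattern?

The detergent-corrected masses suggest straightforward assignments. A LapD dimer is roughly 145 kDa and LapG roughly 25 kDa, so a peak slightly heavier than the dimer fits a dimer carrying some LapG. A peak twice that mass fits a dimer of dimers with LapG bound. It is tempting to conclude that the activated receptor is mainly a dimer and that the larger species is a minor by-product.

However, the sample is activated under one set of conditions and measured under another. In the tube, cyclic di-GMP and LapG are in excess, and LapD reaches about 140 μM after concentration. The running buffer contains neither ligand nor partner. Free nucleotide falls behind the receptor soon after injection, and the receptor then travels for roughly 20 to 25 minutes while being diluted. A non-covalent ligand with affinity around the micromolar range usually dissociates in seconds to minutes. Unless the assembled receptor traps it unusually well, much of the LapD will relax towards its inactive state, releasing LapG and losing any ligand-dependent contacts between dimers.

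This pushes the result towards exactly the pattern described, and three preparations would reproduce the same loss. The main peak's mass may also be an average of free and LapG-bound dimers, so it need not correspond to a single stoichiometry.

The run should be repeated with cyclic di-GMP in the column buffer, at a few tens of micromolar, with baselines fully equilibrated because the nucleotide absorbs ultraviolet light. Bound nucleotide should be allowed for in the extinction coefficient, and fractions checked on gels for LapG. Growth of the heavier peak would support dissociation as the cause.

The likeliest explanation is an activated, LapG-bound dimer of dimers that partly falls apart on the column. The present peak sizes cannot establish that the activated receptor is mainly dimeric.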